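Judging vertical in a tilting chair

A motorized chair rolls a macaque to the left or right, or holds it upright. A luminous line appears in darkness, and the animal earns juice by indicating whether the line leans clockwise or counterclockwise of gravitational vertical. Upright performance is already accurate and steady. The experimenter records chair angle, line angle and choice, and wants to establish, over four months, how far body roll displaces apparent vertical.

Juice should be awarded relative to the animal's apparent vertical. Scoring against gravity teaches it to cancel the displacement. Paying for near-vertical lines randomly, always or never also shrinks the measured effect, because the remaining errors lie mainly on one side.

Interleave upright and rolled trials, and fit all postures c together:

Pr(clockwise) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is line angle, Φ the cumulative normal, λ the lapse rate, S_c noise, D a common decision bias, and P_c the perceptual displacement, fixed at zero when upright. Assign Gaussian priors to P_c from previous sessions or subjects, a zero-centered Gaussian to D, and gamma priors to S_c.

Begin each day at the prior means. After every condition has occurred, update trial by trial. Reward "clockwise" above the posterior mean of P_c and "counterclockwise" below it. Omit D from this boundary so that response habits remain costly.

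Validation is limited, and the fit assumes that roll leaves decision bias unchanged. Test recovery on simulated learners, and watch for estimates declining across sessions.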